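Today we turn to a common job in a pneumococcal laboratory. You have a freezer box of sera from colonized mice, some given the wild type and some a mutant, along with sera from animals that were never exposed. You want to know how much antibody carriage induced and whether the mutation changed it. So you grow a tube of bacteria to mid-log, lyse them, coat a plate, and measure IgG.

Now ask what the mouse actually saw. In the nose, pneumococci live in aggregates and biofilms, and they make a substantially different set of proteins from the cells in your tube. Carriage antibodies tend to react more strongly with biofilm lysate. Broth lysate can make the response look small and different groups look alike, so you coat with both.

Begin by checking your strain, because a poor biofilm former buys you little. Stain a washed, dried 24-hour culture with 0.1% crystal violet, rinse, dissolve in acidified ethanol, and read at 595 nm. Use the wild type for both groups, adding a strong former if needed.

Next, dilute a culture 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a 100 mm polystyrene dish. Leave it undisturbed for 24 hours at 37°C in 5% CO₂. Pour off the medium, wash gently twice with PBS, collect the layer in 1 mL PBS, and pellet it. Harvest a parallel broth culture at an optical density of 0.3–0.5.

Lyse both at 37°C until clear, in Tris-buffered saline with 1% Triton X-100 plus deoxycholate and SDS. Measure protein by BCA and check loading on a stained gel. Coat each at 2 µg/mL in PBS overnight at 4°C, keeping detergent low and equal.

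Then test every serum on both, titrating around 1:1,000 to avoid saturation. Subtract background and report both signals and the biofilm-to-broth ratio, which is unreliable when broth signal nears background. Naive sera should remain low. An unencapsulated derivative lets you assess capsule's contribution, and carriage counts reveal unequal exposure.

Remember that the evidence is narrow, and better for IgG than IgA. A dish is not a nose, your cultures differ in age, and biofilm capacity does not fully predict the response. The benefit is untested for vaccination or invasive disease, and questions about individual antigens need purified antigens.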